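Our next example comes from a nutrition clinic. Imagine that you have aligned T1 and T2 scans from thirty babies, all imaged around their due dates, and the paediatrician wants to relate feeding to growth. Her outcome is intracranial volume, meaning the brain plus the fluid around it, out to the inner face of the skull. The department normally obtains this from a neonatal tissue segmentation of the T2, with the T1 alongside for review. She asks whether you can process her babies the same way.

You may remember that T2 can cause trouble in newborns. That happens when you ask Betsurf for the outer scalp, where adding T2 can worsen the fit, perhaps because the skin edge is faint. For that job you would begin by thresholding T1.

Now look at which boundary she needs. Her measurement stops at the inside of the skull, and the skin never enters it. On T2, cerebrospinal fluid is bright and the adjacent bone is dark, so this image shows her edge well. You can tell her yes.

First check that each scan covers the whole cranial cavity and is free of serious motion. Correct the intensity nonuniformity and run the usual neonatal segmentation. Combine the brain labels with the ventricular and surrounding fluid, ending at the same level at the foramen magnum in every baby. Review the outline in three planes, with the T1 beside it, and correct any leaks or gaps. Finally, multiply the voxel count by the voxel volume in cubic millimetres, and divide by a thousand to give her millilitres.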